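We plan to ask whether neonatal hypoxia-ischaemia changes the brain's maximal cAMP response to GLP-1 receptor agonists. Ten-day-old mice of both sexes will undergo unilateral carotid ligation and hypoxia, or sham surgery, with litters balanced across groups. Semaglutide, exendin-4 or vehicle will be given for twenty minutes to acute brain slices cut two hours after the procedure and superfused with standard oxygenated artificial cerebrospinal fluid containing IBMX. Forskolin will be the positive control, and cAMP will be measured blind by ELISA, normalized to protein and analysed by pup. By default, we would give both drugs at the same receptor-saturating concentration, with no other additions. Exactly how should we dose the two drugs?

I am after a maximal response, so each drug needs to saturate the receptor, and differences in potency stop mattering once both do. What could make the same nominal concentration saturating for one but not the other?

My first thought is albumin, which binds semaglutide's fatty diacid chain and sharply lowers its free concentration. That would matter in vivo or in serum, but standard artificial cerebrospinal fluid contains no albumin. Some may have leaked into injured tissue, but superfusion will wash much of it out while continually replenishing free drug. I therefore have no reason to raise the semaglutide dose.

Peptides can stick to tubing, which tempts me to add BSA as a carrier. Those losses matter mainly at low concentrations, though, and BSA would introduce the very binding problem I have just excluded. Degradation is also unconvincing, since both drugs resist DPP-4 and the exposure lasts only twenty minutes. Their differences in plasma half-life and blood–brain barrier passage are irrelevant in a slice.

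That leaves penetration. If I assume a 300 µm slice and an effective diffusion coefficient around 5 × 10⁻⁷ cm²/s, the centre fills on a timescale of several minutes. With the bath far above the drugs' roughly nanomolar affinities, even incomplete equilibration should saturate the receptors there. The agonists might drive somewhat different receptor internalization, but that is part of the response being measured, and each drug is compared with itself across injury and sham. IBMX meanwhile limits cAMP breakdown.

I see no appreciable risk in equal dosing. I would go ahead with both drugs at the same saturating molar concentration, say 1 µM, for twenty minutes in the IBMX-containing fluid, with matched vehicle and no other additions.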